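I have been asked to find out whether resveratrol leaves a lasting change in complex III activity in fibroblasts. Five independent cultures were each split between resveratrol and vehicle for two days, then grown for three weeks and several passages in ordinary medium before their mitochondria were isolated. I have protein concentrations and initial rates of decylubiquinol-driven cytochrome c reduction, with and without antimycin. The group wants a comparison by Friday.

My first question is what was actually in the cuvette. When a redox-active compound is present during the measurement, it can pass electrons to cytochrome c outside the enzyme. If that raises the antimycin-insensitive rate while the total stays put, the difference looks like inhibition, even with matched blanks. In that setting I would plot both rates beside their difference to see which had moved.

These cells, however, spent three weeks without resveratrol, through medium changes and passages, before the mitochondria were even isolated. None was added to the assay. There is no plausible amount left to react with the substrates, so the standard calculation applies.

I will subtract the antimycin rate from the total for each sample and divide by the protein in the cuvette. After averaging technical replicates, I will take treated minus vehicle within each culture and report the mean of the five differences with its 95% confidence interval. A clear difference can be read as a lasting change in complex III activity per milligram of mitochondrial protein.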